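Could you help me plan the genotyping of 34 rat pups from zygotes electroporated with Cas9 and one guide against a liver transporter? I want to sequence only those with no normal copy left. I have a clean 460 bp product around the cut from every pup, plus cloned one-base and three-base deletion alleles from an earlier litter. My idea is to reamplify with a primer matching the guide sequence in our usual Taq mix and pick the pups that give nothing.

Calibrate that second reaction first. With the usual 1.5 mM MgCl₂, Taq can amplify small-indel alleles, so you could discard the pups you want.

1. Use a 20-base protospacer primer ending on the PAM's first base, with a partner 150–200 bp downstream.

2. Run an annealing gradient on wild type and your cloned deletions. Heat is enough in some labs but not others, so check magnesium too.

3. In magnesium-free buffer, test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂. Hold each 25 µl reaction at 200 µM dNTPs, 0.5 U Taq and 0.5 ng first-round product. Run 40–45 cycles, annealing at or above the Tm.

4. Work just above the concentration where wild type vanishes, requiring three successful repeats and blank mutants. Expect a narrow window around 0.8–1.0 mM.

5. Dilute wild type into mutant template to see whether about 1% remains detectable, since founders can be mosaic.

Screen the pups under standard and selective conditions beside wild-type controls. Sequence those that are blank under selective conditions, because in-frame alleles may still function.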